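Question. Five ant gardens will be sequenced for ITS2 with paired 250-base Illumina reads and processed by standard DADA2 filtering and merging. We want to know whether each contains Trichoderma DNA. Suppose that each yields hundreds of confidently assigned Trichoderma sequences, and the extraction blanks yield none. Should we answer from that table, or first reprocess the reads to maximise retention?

Model answer. The workflow discards reads before anything is counted, which invites bias whenever some members of a mixture are discarded more readily than others. Trichoderma is vulnerable, because its reads can deteriorate midway and then fail filtering or merging. Without sliding-window trimming, it can seem rare or absent where it is actually dominant.

To mislead us, however, that loss needs a claim about abundance or absence. Here the question is presence, and every garden is already positive against clean blanks. Many Trichoderma reads may well have been lost, but restoring them could only add to five existing detections.

We should answer from the standard table, without reprocessing, and report that Trichoderma DNA was detected in all five gardens.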